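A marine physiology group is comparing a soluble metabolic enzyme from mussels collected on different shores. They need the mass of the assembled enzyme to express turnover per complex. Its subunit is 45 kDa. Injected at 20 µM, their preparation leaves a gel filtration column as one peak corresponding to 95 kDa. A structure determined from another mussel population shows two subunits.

Calling this a dimer could miscount the complexes, because a dissociating tetramer can give much the same peak.

Suppose two dimers, D, form a tetramer, T, with K = [D]²/[T]. Total concentration in dimer units is C = [D] + 2[D]²/K. Solving gives the fraction present as free dimer:

x = 2/(1 + √(1 + 8C/K)).

At C = K, x is one half, but tenfold dilution on the column raises it to about 0.85. Fast exchange then yields one peak with an average mass of 90x + 180(1 − x), about 103 kDa. That is indistinguishable from a dimer by calibration, even before shape affects elution.

Since x depends on C, weigh individual species at several concentrations and times after dilution, using native mass spectrometry and mass photometry. Compare them at similar concentrations, including that of the assay.

The model also assumes reversible contacts, whereas one population-specific cysteine could link subunits covalently. Compare the sequence with the structure's, run SDS-PAGE with and without reductant, and test DTT's effect on native masses if linked dimers appear. Report each species with concentration, buffer, redox state and variant.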